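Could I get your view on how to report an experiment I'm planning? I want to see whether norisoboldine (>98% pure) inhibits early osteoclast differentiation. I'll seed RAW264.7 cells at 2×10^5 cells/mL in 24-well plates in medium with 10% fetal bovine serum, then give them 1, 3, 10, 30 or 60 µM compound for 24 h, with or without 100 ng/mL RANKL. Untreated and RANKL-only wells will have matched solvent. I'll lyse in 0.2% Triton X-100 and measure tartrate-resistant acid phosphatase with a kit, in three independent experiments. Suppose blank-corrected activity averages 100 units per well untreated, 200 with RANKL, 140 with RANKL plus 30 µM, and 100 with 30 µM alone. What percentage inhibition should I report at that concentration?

I first ask what the kit measures, which is total tartrate-resistant phosphatase activity in each well. That depends on both cell number and enzyme per cell, and untreated RAW264.7 cells already supply 100 units. If RANKL induction were completely blocked, I would therefore expect 100 units rather than zero. The response available to inhibit is the extra 100 units.

Could cell damage produce the drop instead? To take 200 down to 140 through cell loss alone, the compound would have to remove about 30% of the cells. I would then expect compound-only wells to read near 70, yet they stay at 100. Toxicity confined to RANKL-treated cells, or cell loss exactly offset by more enzyme per cell, is possible, but nothing here points to either. A parallel viability measurement would document this, particularly at 60 µM, where the 30 µM control offers no assurance.

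The same control helps with assay interference. If carried-over compound inhibited the enzyme or suppressed the colour enough to explain the result, basal activity should fall too. Its unchanged value makes that unlikely.

So I subtract the matching baseline from each condition. RANKL adds 200 − 100 = 100 units without compound and 140 − 100 = 40 units with it, giving 100 × (1 − 40/100) = 60% inhibition. I would report that “30 µM norisoboldine inhibited the RANKL-induced increase in TRAP activity by 60% at 24 h,” giving the formula and all four group values. The 30% figure describes the fall in total activity, which includes the unaffected baseline. The 60% reduction supports inhibition of an early differentiation marker, while a claim about mature osteoclast formation would need later counts of multinucleated cells.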